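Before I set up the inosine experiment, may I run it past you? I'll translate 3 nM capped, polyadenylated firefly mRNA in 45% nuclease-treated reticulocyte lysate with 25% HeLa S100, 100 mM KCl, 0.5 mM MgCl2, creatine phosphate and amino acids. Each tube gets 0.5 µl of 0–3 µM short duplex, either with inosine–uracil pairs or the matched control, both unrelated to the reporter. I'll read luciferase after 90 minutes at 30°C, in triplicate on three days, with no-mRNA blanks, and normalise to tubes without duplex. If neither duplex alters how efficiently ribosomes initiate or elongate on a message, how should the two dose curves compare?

Let's start with amounts. If we assume a reaction of 10–25 µl, the top dose gives roughly 60–150 nM duplex against 3 nM reporter. That is a 20- to 50-fold molar excess, but only a few micromolar in phosphate, far too little to soak up the magnesium. Without complementarity, we also have no reason to expect antisense blocking or directed cleavage.

Could we lose template faster with the inosine duplex? Light output depends on mRNA lifetime as well as translation rate, so that would mimic inhibition. Extracts can cleave RNA containing runs of inosine–uracil pairs, but the target is the duplex itself, and our reporter has no such site. To lose half the signal, we would need to roughly halve the reporter's productive lifetime through a general nuclease activation or removal of protective proteins. Neither is likely with a capped, tailed message in a lysate rich in RNA-binding proteins, and the micrococcal nuclease stays inactive while its calcium is chelated.

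We should also consider the clock. Firefly luciferase takes roughly 5–10 minutes to make, and lysates often slow within an hour, so at 90 minutes we are probably reading accumulated yield near a plateau. That might compress a real rate difference, but both series exhaust themselves alike, so it won't create one.

We should therefore get two overlapping, essentially flat curves near 100% of the no-duplex value, with perhaps 10–20% scatter. The experiment is reasonable as planned.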